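**Counting *Pseudomonas aeruginosa* on selective agar**

*P. aeruginosa* handled in phosphate-buffered saline (PBS) for about 30 minutes forms fewer colonies on LB agar containing 5 µg/mL triclosan, despite its intrinsic resistance. Expect to lose a quarter to four-fifths of a culture's count, depending on strain. Limited evidence suggests that the undercount in mouse feces can exceed tenfold for one strain (PABL012) and be undetectable for another, which could pass for a colonization difference.

In cultures, PBS handling and triclosan together cause the loss, and the same suspensions give more colonies on triclosan-free agar. The mechanism is unknown. PBS may sensitize the cells, or LB may supply something protective, so don't assume that another buffer is safe.

**Procedure**

1. Plate PBS-handled samples on Vogel–Bonner minimal (VBM) agar without triclosan. It recovers cultures as well as plain LB agar does and also works for feces from vancomycin-treated mice.
2. For mixed samples, include uninoculated material, because VBM's suppression of your background organisms shouldn't be assumed.
3. For feces, homogenize 10–100 mg in 1 mL PBS, spin for 30 seconds at 1,100 × g, dilute the supernatant serially in PBS and plate on VBM.
4. To count pure cultures on triclosan, use LB broth for resuspension, density adjustment and every 1:10 dilution. This prevents the loss, but work promptly because LB permits growth. Its benefit for mixed samples isn't established.

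**Where this applies**

The effect holds for young broth cultures of both clinical and laboratory strains on Lennox LB agar. The loss can be smaller on commercial Pseudomonas isolation agar (Difco) despite its higher triclosan content, possibly because of other ingredients, but can still occur there, as with strain PA14. Other exposure times may also change the loss, and it shouldn't be assumed for other species or drugs.

In general, resistance under one set of conditions does not guarantee full recovery on selective agar, so a recovery control must go through the real handling steps.

With a similar buffer-and-triclosan protocol, default to VBM. If switching is costly or earlier strain comparisons are at stake, check as follows.

Process each strain or spiked sample in both your buffer and LB, in three independent runs. Plate full dilution series on your triclosan agar and VBM. If counts match and fall tenfold per dilution, keep your protocol. If triclosan counts drop, change the agar, or use LB processing if only the buffer causes the loss.

**Choosing**

PBS remains suitable for counts on plain LB or VBM agar. Keep triclosan plates for cultures handled entirely in LB, or for picking an isolate from a heavily positive sample. When numbers or strain proportions matter and the sample has been in PBS, use VBM.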